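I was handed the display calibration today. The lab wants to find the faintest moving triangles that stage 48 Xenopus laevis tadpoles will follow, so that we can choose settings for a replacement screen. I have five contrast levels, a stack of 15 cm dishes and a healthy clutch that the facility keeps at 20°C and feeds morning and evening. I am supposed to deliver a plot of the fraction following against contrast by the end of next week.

Each point on that plot comes from two events: a tadpole swims in a direction I can score, and that direction matches the pattern. So my following fraction is the scorable fraction times the fraction of scorable animals that follow.

I want contrast to be what limits the response. If I take animals straight from the facility, many may be full and motionless. With half of them idle, even the boldest triangles could not score above one half, and I might blame the screen. Leaving those animals out would give me thin counts at every level. We feed before and during avoidance training because learning requires it, but here I need them swimming, which calls for a fast.

1. I will end each batch's last meal 24 hours before its session and move it to clean medium, leaving no particles to filter. I will ask the facility to skip all feeds, including the one on the test morning.
2. I will try one small batch first, checking that most swim and all look healthy. The 24 hours is based on experience at 16°C, the best length is unknown, and my warmer animals may get hungry earlier.
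3. For each contrast, I will place three to five animals per food-free dish, with triangles circling near the rim at about 18 degrees per second.
4. After 15 minutes, I will record clockwise, counterclockwise or other, the last covering animals that are still, colliding or crossing the center. I will reverse the motion, record again 15 minutes later and average the two following fractions.
5. I will run sighted controls at full contrast, plus blind animals if we have any, since random circling produces some matches. Wherever following is poor, I will count resting animals and check for residual food before deciding that the triangles are too faint.
6. I will feed each batch immediately afterward. If anyone wants them for training, I will suggest a day or two of regular meals first, although that interval is untested.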